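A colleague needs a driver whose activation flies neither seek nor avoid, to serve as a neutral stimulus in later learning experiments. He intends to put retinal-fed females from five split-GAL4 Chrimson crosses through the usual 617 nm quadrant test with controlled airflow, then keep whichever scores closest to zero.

This rule could select an aversive driver. Empty split-GAL4 flies carrying Chrimson favour red light, so a score of zero may mean that activation is opposing that attraction, although the line might simply lack the bias. Empty conventional GAL4 would not expose the problem, because it shows no such attraction.

He should cross empty split-GAL4 to the same effector stock and run it among his candidates in the same arena. He should then subtract its mean preference from each candidate's and shortlist those with small differences and narrow confidence intervals.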